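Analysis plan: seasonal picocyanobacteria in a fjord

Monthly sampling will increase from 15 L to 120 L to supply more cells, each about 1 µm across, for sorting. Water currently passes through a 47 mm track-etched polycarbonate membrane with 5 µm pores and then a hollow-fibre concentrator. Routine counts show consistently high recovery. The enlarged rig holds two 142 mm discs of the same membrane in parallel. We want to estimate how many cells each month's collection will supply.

Scaling up a prefilter can cost many small cells when a membrane is replaced by a fibrous cartridge, which traps particles far below its rating within its thickness. Here the enlarged rig uses the same track-etched material with the same discrete holes. Only the area changes, so we will keep the 5 µm rating and scale by area in the usual way.

1. Confirm the capacity. Area varies with the square of diameter, so the nominal gain is 2 × (142 / 47)², or about eighteenfold. Volume rises eightfold, so each square centimetre will receive a little under half its present load.

2. Forecast the harvest. For each month, multiply the expected cell concentration per litre by 120 L and by the recovery fraction in our existing records.

3. Collect the sample. Fit fresh discs, stay within the current pressure limit and concentrate by the established procedure. Replace the discs if flow drops markedly, as it may during a bloom, and log the change.

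4. Count the cells. Record the volumes of water processed and concentrate obtained, and measure picocyanobacteria in both by flow cytometry with our standard gates.

5. Calculate the supply. The number of cells available is the concentration in the concentrate multiplied by its volume. Divide this by the number of cells in the water processed to obtain recovery for the routine log.

6. Allow for sorting. Multiply the available cells by the sorter's usual yield, and compare the result with the number required downstream. If a winter forecast falls short, increase the collection volume in proportion, within the capacity of the rig.

7. Report the results. For each month, give the ambient abundance, volume processed, recovery and final cell number.

No search for a different filter rating is needed, and sampling can begin on the normal schedule.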